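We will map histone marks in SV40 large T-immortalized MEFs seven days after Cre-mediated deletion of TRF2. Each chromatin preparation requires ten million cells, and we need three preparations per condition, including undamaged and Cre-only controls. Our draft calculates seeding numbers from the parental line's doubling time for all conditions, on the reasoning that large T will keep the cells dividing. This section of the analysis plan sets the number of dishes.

The parental doubling time will overestimate the yield. After TRF2 deletion, large T MEFs stop proliferating and induce Cdkn1a along with the p53 target set.

We will count pilot cultures through day seven, confirm deletion, and compare Cdkn1a, Mdm2 and Gdf15 with both controls by triplicate qPCR. A joint rise will rule out analyzing the chromatin as p53-null. For each condition, the number to seed equals thirty million divided by the pilot's ratio of harvested to seeded cells. We will expand the cultures to that number, plus a margin, before inducing Cre.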